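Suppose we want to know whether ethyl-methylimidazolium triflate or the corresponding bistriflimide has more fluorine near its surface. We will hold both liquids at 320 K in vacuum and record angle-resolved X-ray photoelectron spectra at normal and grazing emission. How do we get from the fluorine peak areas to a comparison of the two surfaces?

A photoelectron peak counts electrons ejected directly from atoms within the sampled depth. Its area I is therefore proportional to concentration times a sensitivity factor S, giving fluorine fraction = (I_F/S_F)/Σ(I/S).

If the signal were AlF made by laser-ablated aluminum, a reaction would intervene, and triflate would give 10–15 times less than bistriflimide despite similar simulated exposure. Here no AlF has to form or escape, so that anion dependence never enters. Apply the usual sensitivity factors, and compare the fluorine fractions at the same grazing angle.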